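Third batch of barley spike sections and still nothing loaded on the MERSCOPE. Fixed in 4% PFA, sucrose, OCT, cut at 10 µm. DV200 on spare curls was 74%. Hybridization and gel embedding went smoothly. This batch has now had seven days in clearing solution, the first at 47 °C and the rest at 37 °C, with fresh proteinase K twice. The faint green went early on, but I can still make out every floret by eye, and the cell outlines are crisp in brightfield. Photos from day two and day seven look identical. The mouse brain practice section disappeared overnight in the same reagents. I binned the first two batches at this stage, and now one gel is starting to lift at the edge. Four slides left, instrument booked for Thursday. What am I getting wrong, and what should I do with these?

Your sections have very likely been ready since day two. Proteinase K and detergent don't remove plant cell walls, so barley stays visible where mouse brain vanishes. Spike sections can give good data without turning transparent, so keep all four slides and judge them by fluorescence.

1. Stop digesting. Hold them in clearing solution at 37 °C, sealed and without enzyme, and take an earlier slot if available, since a week is around the usual holding limit.
2. Before Thursday, wash one, check autofluorescence, then stain with DAPI/PolyT. Look for distinct nuclei and PolyT signal inside cells. Glowing walls in the DAPI channel are normal.
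3. Run the flattest, best-attached gel first. Judge it by transcript counts, blank barcode rates and known marker patterns.
4. Keep the lifting gel as a reserve, pipetting away from its edge. It is usable if the gel over and around the tissue stays flat, but a loose flap can shift under flow.

Recheck autofluorescence on the run day before staining, and photobleach for about three hours if it is strong, especially in the readout channels. If background is low but counts are poor, try mild wall digestion before hybridization on new sections, since your DV200 suggests good starting RNA.

Next time, photobleach in 70% ethanol for three to eight hours before hybridization, comparing before and after at matched settings. Digest for one day at 47 °C, then hold without enzyme at 37 °C for one to four days.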